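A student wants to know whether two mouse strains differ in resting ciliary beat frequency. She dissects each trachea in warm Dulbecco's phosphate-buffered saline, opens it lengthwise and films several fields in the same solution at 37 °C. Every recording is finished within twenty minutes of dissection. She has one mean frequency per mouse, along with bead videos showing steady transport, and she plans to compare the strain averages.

A measured beat frequency reflects both the tissue and its time in the bath. We can therefore write: observed difference = strain difference + difference in bath effects. Bath effects grow over hours, as frequency falls without glucose and climbs with it. Long sessions thus call for potassium, glucose and time-matched controls. Here, however, recording ends within twenty minutes, in a warm solution that already contains potassium. The last term is negligible, leaving the strain difference. She should keep her bath and compare the averages as planned, treating each mouse as one replicate.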